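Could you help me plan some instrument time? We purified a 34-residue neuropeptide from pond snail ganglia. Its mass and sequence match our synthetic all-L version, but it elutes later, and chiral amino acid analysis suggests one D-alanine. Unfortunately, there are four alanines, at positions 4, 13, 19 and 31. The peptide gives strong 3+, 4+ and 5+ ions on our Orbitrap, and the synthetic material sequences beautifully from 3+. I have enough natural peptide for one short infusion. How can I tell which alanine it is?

Keep the natural peptide in the freezer until you have tested the precursor charges on a standard. The D-residue shifts no masses, so you will be looking for altered HCD fragment intensities. One charge state can show these while another hides them, despite excellent sequence coverage. It is tempting to think that 3+, with less mobile protons, will best preserve stereochemical differences, but that choice can lose the site altogether.

1. Order the D-alanine 19 epimer. Compare it with the all-L peptide at 3+, 4+ and 5+, following steps 2 to 4. If you cannot obtain it, a higher abundant charge is only a guess.

2. Begin at 20% normalised collision energy and explore 15–30%. Expect contrast to fade near 40%.

3. Record about twenty spectra per sample at each setting. Assign b and y ions within 10 ppm, listing each fragment charge separately, and divide each intensity by the total matched intensity in its spectrum.

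4. For every y²⁺ ion, subtract the all-L mean from the epimer mean and apply a t-test to the replicates. Two independent all-L runs should differ by almost nothing.

5. Choose the charge and energy giving the clearest gain near the known site, which should be around y15 or y14. Then measure the natural peptide and a fresh reference at exactly those settings.

6. Take the strongest significant gain, y(n). The likely site is 34 − n or the residue before it. Allow a window of about three residues, and confirm against the matching synthetic epimer.

Positions 13 and 19 are your best prospects. Sites near the ends may give no signal, so a flat result would neither exclude nor establish 4 or 31. The approach has little validation beyond one lipidated peptide, which makes your standard an essential check that it works for this sequence.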